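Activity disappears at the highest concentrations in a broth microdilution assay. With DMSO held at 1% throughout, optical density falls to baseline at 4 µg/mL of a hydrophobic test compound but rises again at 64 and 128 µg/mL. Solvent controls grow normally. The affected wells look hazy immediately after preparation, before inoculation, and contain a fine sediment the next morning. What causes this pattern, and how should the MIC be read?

The compound is almost certainly precipitating. Haze before inoculation means it has exceeded its solubility in the broth, and the particles scatter light, which the reader mistakes for growth. Read the MIC as 4 µg/mL, provided the wells from 4 to 32 µg/mL are visibly clear and the sterility controls are clean. Record 64 and 128 µg/mL as unreadable because of precipitation.

To confirm, incubate an uninoculated dilution series alongside the assay. Similar haze and sediment in those wells would account for the signal. You can subtract these blanks, although uneven settling makes the correction approximate.

Precipitation can occasionally lower the dissolved concentration enough to allow real growth, so also plate 10 µL from the hazy wells, a clear well and the growth control, with tenfold dilutions to limit drug carryover. Counts at or below the starting inoculum confirm inhibition. Resazurin gives a quicker answer, provided you include compound-only controls.

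Next time, cap the series at 32 µg/mL, make the dilutions in neat DMSO, and add each directly to broth with prompt mixing, keeping DMSO at 1%. If the original series was diluted in broth from a cloudy top well, repeat it this way before quoting the MIC, because lost or transferred solid makes every downstream concentration uncertain.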